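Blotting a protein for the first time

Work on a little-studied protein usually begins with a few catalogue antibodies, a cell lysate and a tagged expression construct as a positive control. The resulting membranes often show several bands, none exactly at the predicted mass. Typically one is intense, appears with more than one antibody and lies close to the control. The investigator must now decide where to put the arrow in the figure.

These signs can fail together. Overlapping immunogens can produce a shared cross-reaction, an abundant off-target can outshine a scarce target, and tags can slow the control disproportionately. The correct band may be weaker and lower, so examine each candidate in turn.

1. Map the immunogens, count overlapping ones as a single line of evidence, and add an antibody to an unrelated region.
2. Blot tagged, untagged and empty-vector transfections with an antibody to the protein. Take the untagged position as the reference.
3. Choose material rich in the target's mRNA.
4. Most importantly, compare equal loads of parental and knockout or knockdown lysate with every antibody, verifying depletion yourself.
5. Lacking a clean knockout, add a species that differs within one immunogen. The candidate should vanish with that antibody but remain with one against a conserved region. Enrich scarce targets first.

Place the arrow where depletion, independent antibodies and untagged migration agree. Faintness alone proves nothing, and tag shifts have no standard correction. If a verified knockout already identifies the band with your antibody and sample type, the extra work is largely unnecessary.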